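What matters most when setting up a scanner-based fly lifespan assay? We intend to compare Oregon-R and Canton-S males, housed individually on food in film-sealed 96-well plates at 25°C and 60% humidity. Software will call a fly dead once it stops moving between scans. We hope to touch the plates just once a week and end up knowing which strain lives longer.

Give both strains fresh plates every 2–3 days. Males of both survive less well over four weeks when changed weekly, so your scanner would faithfully record housing deaths that you might take for short natural lifespans. Going to 48 or 24 wells will not fix that.

Because the known benefit covers four weeks and you want whole lifespans, keep ordinary vials in parallel and rely on those if plated flies still die sooner. Build the scanning calendar around three transfers a week, shared by both strains.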